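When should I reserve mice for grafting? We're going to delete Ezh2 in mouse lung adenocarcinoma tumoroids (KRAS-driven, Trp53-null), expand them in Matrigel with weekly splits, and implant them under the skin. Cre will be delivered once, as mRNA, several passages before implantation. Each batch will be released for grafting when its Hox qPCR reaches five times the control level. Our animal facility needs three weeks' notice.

Best answer. People often fret about continuing Cre toxicity slowing the expansion, but a single dose of mRNA will be long gone.

Look instead at your release criterion, which lets a downstream consequence stand for the deletion itself. Such a proxy is dependable only under growth conditions where the one leads to the other. Elsewhere, cells can lack the regulator entirely and still hold some of its targets shut.

Your proxy belongs to monolayer culture. Applied to tumoroids, it will make good batches look unfinished, so you'll keep splitting or repeating the Cre while your reservation lapses.

In this model, Hox genes remain unexpressed in Ezh2-null tumoroids and tumors, even though they rise on plastic. The likely reason is that the small fraction of H3K27me3 peaks surviving in tumoroids includes the Hox promoters. Slower division may allow the related enzyme EZH1 to maintain them, though that's unproven. Lineage genes that do lose the mark, like Foxp2, are the ones that go up.

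Drop the fivefold threshold, since a ratio between two silent samples is meaningless. Release batches when EZH2 protein is gone and global H3K27me3 is strongly reduced, and add Foxp2 qPCR if you want supporting evidence from a transcript. Blot a first batch at each split, and give the facility its three weeks' notice once it passes, using the wait to expand the cells.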